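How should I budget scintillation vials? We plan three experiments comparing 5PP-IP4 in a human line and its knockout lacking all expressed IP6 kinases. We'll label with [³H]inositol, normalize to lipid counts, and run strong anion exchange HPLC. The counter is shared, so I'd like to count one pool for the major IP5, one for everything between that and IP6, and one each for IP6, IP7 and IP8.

Best answer: Unequal cell numbers needn't trouble you, since you normalize to lipids. But your second pool treats a stretch of a separation as a single substance, and whatever shares that stretch can hold the signal up after the intended substance is gone. Pharmacologists meet this when a lipid-linked oligonucleotide stays in the "albumin" size fraction of albumin-free plasma, perhaps bound to similarly sized proteins.

Your pool contains a minor peak of I(2,3,4,5,6)P5 or its enantiomer, followed by the 5PP-IP4 peak. The evidence comes from one line, but complete kinase loss raises the first and strongly lowers the second. Added together, they could persuade you that 5PP-IP4 hardly depends on these enzymes.

Spend your vials on narrow fractions across that interval in all six samples, and book extra runs for standards of both minor peaks. Integrate them individually. Even then, expect an unidentified remnant at the 5PP-IP4 position, probably something co-eluting. Keep the IP7 and IP8 vials to confirm complete loss, and estimate the kinase-dependent share as one minus the knockout-to-wild-type ratio, assuming that the remnant is equal in both.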